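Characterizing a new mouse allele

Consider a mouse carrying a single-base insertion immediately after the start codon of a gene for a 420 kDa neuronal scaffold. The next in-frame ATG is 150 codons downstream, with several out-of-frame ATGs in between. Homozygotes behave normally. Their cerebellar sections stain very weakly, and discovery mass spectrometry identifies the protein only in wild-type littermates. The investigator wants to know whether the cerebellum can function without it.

The answer depends on whether the protein is really gone. Such alleles can retain up to about a tenth of normal expression, probably by initiating downstream. Intervening out-of-frame ATGs do not reliably prevent this, and antibodies can detect amounts that discovery mass spectrometry misses. The estimate comes from a single protein, and other genes may leak more or not at all.

Begin with qRT-PCR, since preserved mRNA keeps translation plausible, and identify which epitopes the shorter product would retain. At 0.11 kDa per codon, it would lose about 17 kDa and could look full length on a blot.

The decisive test requires an independent null. Delete the gene, check for rearrangements, and verify loss of the transcript. Stain all three genotypes together, including overexposed views of the normally brightest cells. From mean unsaturated intensities, calculate:

Residual fraction = (mutant − null)/(wild type − null).

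The weak staining counts as background if mutant and null are indistinguishable across replicates. Without that comparison, subtract only independently measured background and report strongly reduced expression. Normal behavior then does not establish that the scaffold is dispensable.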